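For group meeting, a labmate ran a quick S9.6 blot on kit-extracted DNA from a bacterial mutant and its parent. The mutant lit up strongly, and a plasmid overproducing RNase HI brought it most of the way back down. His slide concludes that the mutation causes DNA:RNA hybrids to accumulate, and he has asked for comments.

The conclusion is premature. Double-stranded RNA can outlast the kit's RNase A, react with S9.6, and show the same rise in the mutant and fall with the plasmid. Rescue inside cells therefore cannot identify what is on the membrane. He should split every preparation into equal halves, digest both with RNase III, and include RNase H in one, which should come out nearly blank. Subtracting that spot from its partner gives the hybrid signal to compare across strains. For now, his slide can claim only "S9.6-reactive material."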